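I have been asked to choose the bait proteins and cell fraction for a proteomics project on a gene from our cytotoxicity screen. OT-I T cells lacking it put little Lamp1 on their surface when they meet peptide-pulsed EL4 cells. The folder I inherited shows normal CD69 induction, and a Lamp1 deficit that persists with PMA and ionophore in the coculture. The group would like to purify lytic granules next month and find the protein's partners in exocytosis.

Purifying granules only makes sense if the defect lies there, and I don't yet know that. The drugs bypass TCR signalling, but by themselves they may give strong CD69 and only modest secretion. The extra release that targets provoke needs integrins. A cell that cannot grip or pull would produce this same folder. Centrosome images wouldn't settle it either, since talin loss spares polarisation and surface LFA-1.

Before choosing baits, I need five things.

1. I'll read Lamp1 and CD69 at 90 minutes with medium, drugs, pulsed targets, and drugs plus targets. I'll use 10 ng/mL PMA and 1 µM A23187, titrate peptide, and include 10 µg/mL LFA-1-blocking antibody or isotype.

2. I'll subtract drugs-only Lamp1 from drugs-plus-targets Lamp1 for each genotype. This matters most. Selective loss of the difference suggests failed contact, whereas a weaker drugs-only response suggests failed secretion, provided controls clearly exceed background.

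3. I'll mix differently labelled T cells and targets 1:1, spin at 100 × g, incubate, and resuspend in 2% paraformaldehyde. Double-positive events over all T cell events gives conjugation.

4. I'll compare peptide-MHC beads with beads that also carry ICAM-1. The ligands must share a bead, and a missing boost implicates LFA-1.

5. If integrins look guilty, I'll measure adhesion to ICAM-1 and pulling on DNA tension probes, remembering that a separate role for force is less certain.

I should also stain our EL4 stock for ICAM-1, because ineffective blockade leaves other integrins open. Labs have had mixed results with this logic, so I'll confirm that targets really add to the drug response in our control cells.

If contact fails, the proteomics should centre on adhesion complexes. If it is intact, granules are a reasonable investment. For now I'll tell the group that TCR bypass does not rescue, and that adhesion, delivery and fusion are all still possible.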